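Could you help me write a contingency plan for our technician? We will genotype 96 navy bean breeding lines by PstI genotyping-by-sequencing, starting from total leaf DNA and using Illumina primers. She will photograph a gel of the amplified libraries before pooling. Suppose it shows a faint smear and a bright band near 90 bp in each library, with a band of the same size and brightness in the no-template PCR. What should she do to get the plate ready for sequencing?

She should troubleshoot primer dimer or reagent contamination in the ordinary way.

Total leaf DNA from common bean can give a dominant mitochondrial product of about this size in PstI libraries. That product needs mitochondrial template, however, and in your scenario a reaction given no DNA makes the band just as strongly. This points to the PCR components or setup, which changing the leaf extraction would not fix.

Have her work in this order.

1. Keep the extracts and remaining ligations frozen, and postpone pooling.
2. Clean the setup area and pipettes. Use filter tips, and keep amplified libraries away from that bench.
3. Set up no-template reactions with the old reagents and with fresh water, master mix and primer dilutions. If only the old set gives the band, discard it, or swap components one at a time to find which is responsible.
4. If fresh reagents also give the band, address primer dimer. Assemble reactions on ice, use a hot-start polymerase, and try lower primer concentrations and an annealing gradient. Include a bean ligation under each condition to make sure the library still amplifies. Replace the primer stocks if the band persists, since they may be contaminated too.
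5. Once the blank is clean, amplify a few saved ligations. Should a short band remain in those, make adapter-only and lambda DNA libraries. If both match it in size and strength, titrate the adapters and clean up the ligations before PCR.
6. Amplify the full plate under the corrected conditions, with a new blank. Perform the usual bead cleanup, check the fragment distribution and quantify each library.

Keep your present extraction method, and have her pool the plate when the blank is clear and the libraries show a normal smear.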